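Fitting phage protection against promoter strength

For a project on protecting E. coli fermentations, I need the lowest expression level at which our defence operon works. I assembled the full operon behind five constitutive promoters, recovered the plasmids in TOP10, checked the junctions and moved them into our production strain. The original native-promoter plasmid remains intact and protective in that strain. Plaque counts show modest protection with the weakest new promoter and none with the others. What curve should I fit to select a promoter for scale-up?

Hold off on fitting until you know that all five plasmids encode a working system. Recovery in a cloning strain can select broken defence operons, plausibly because active ones harm the cells. Junction reads miss internal damage, so your curve could describe accidental mutations instead of expression.

Sequence the existing plasmids completely. Rebuild any damaged ones and transform the assembly reactions straight into the production strain, which already maintains the native system. Include a fresh native-promoter assembly as a control. Fully sequence several colonies per construct and make your stocks in that same strain.

If the control stays intact while one promoter repeatedly gives varied defects, that expression level may itself be intolerable. Varied defects in the control too would call for a different host. Evidence on host intolerance is slim and does not establish that TOP10 is at fault, so these checks matter.

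Then repeat the plaque assays with at least three independent cultures, including native-promoter and empty-vector controls. Divide the empty-vector titre by each construct's titre, and select the weakest verified promoter that meets your protection target.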